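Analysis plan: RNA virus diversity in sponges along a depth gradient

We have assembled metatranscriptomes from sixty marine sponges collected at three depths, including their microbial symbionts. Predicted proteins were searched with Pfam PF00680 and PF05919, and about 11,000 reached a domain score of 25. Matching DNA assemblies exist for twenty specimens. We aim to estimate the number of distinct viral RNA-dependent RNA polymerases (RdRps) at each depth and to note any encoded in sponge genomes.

We will count a hit as a candidate only if it fits an RdRp profile better than a reverse transcriptase (RT) profile. The alignments underlying both Pfam models have included RT relatives, such as the group II intron proteins found in bacteria. Raising score or coverage thresholds cannot reliably remove proteins that a model was trained to recognize.

1. We will infer a tree from each source alignment and identify RdRp and RT groups from members with established functions or domains.

2. Where both occur, we will build one profile per group. An alignment without RTs will stay whole, and its hits will proceed to step 4.

3. For every hit, we will calculate D as the RdRp bit score minus the RT bit score. Positive values will be retained, except for near ties, which will be listed as unresolved.

4. Proteins with strong BLAST matches to RTs or RT-like PalmScan cores will be removed. Matching an uncharacterized host protein will not count against a candidate.

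5. Acceptance will require at least two of five heuristic, partly redundant criteria: a PalmScan RdRp core, a Foldseek bit score above 100 against an RdRp structure, a BLASTP bit score above 50 against a known RdRp, an RdRp HMMER domain score above 50, and a branch length below 1.5 to the nearest known RNA virus. The tree will include RTs so that viral placement is not forced.

6. Known RTs and RdRps withheld from training will undergo the whole procedure, and their D values will define a near tie. Any host proteins used as negative controls will be prescreened for unlabelled RdRps.

7. Endogenous status will require sponge flanking DNA.

Permissive searches can overcount roughly tenfold, but evidence for that figure is limited and may not apply to strong hits. We will therefore report survival at each step by depth and score range before comparing diversity.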